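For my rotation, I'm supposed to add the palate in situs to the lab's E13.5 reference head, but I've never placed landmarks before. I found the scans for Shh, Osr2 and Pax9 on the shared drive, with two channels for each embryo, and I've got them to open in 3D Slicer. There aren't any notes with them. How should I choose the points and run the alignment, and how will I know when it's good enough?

Place landmarks on the anatomy channel, then apply the resulting transform to the gene channel, so that expression doesn't bias the fit. First ask the lab for the exact reference file and any existing landmark list, and work on copies.

1. Identify the channels. Anatomy is usually autofluorescence showing the whole head, while signal shows restricted patches. Check that they overlay, and confirm voxel sizes and left-right orientation with whoever scanned them.
2. Compare stages. At E13.5 the palatal shelves should hang vertically beside the tongue. Set aside heads with elevated or damaged shelves.
3. Choose 15 to 25 points you can find repeatedly, such as lens centres, nostrils, the pituitary and inner ear features, plus the front and back ends of each shelf. Spread them in all three dimensions and check each in all slice views. Avoid the tongue, which moves, and places where heavy stain darkens the anatomy, creating false edges.
4. Install the SlicerIGT extension and open Fiducial Registration Wizard. Put specimen points in the From list and reference points in the To list, in identical order.
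5. Run a similarity transform first, which exposes swapped points, then switch to warping. Apply the result to both channels and resample onto the reference grid.

To judge the fit, fade between specimen and reference in coronal slices along the whole palate. Leave four or five extra landmarks out of the fit and measure their mismatch, since warping forces fitted points to agree. It's good enough when that error approaches your own repeatability on another day and is smaller than any expression difference you want to report.

Start with Shh, which is expressed in the oral epithelium, whereas Osr2 and Pax9 should be mainly mesenchymal in the shelves. Even a good warp can't reliably separate touching layers, and Shh may map into the mesenchyme, especially if dark stain hides the shelf edge, so check any overlap there on sections before calling it coexpression. If signal lands wrongly, inspect the unwarped scan before adding points. If the shelves still won't fit, segment them and register them separately. Save your landmarks and transforms with a short note for the next person.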